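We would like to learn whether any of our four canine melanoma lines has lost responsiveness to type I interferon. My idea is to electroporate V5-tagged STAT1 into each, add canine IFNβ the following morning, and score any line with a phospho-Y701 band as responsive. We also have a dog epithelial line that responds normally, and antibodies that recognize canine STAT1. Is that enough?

STAT1 expressed from a plasmid can be phosphorylated even in cells that lack a working type I interferon receptor, so an unresponsive tumor line could pass your test. Whether dog cells will do this can't be predicted. The observation comes from unquantified blots in one mouse fibroblast system, and tagged STAT1 works well in some human lines.

Skip electroporation and give each line one hour with or without IFNβ. Blot its own phospho-Y701 and total STAT1, which helps distinguish poor activation from scarce protein.

Should you need V5, compare no plasmid, control plasmid and V5-STAT1, each unstimulated and stimulated, in your epithelial line and an IFNAR1-knockout derivative. A band appearing only with V5-STAT1 in unstimulated knockouts reveals background that bypasses the receptor. Keep the construct if the normal line is nearly blank at rest and clearly inducible. If it isn't, expression closer to native levels is worth trying, though only a repeat test will tell you whether it helps.

For this survey, score responsiveness by the rise in endogenous phospho-Y701.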